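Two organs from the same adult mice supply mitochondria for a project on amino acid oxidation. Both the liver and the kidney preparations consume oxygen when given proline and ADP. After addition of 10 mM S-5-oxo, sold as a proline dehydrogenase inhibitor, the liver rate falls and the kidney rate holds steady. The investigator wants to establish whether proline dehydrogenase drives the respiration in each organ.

Write the measured rate as R = B + P, where B is background respiration and P depends on proline dehydrogenase (ProDH). An inhibitor that removes a fraction f of P gives R′ = B + (1 − f)P. The observed drop is therefore R − R′ = fP.

An unchanged rate means that either P or f is near zero. The obvious reading borrows f from liver and concludes that kidney has no P. But f depends on tissue: for 10 mM S-5-oxo, it is appreciable in mouse liver and essentially zero in kidney. The procedure follows from needing a dependable f.

1. Make P easy to see. Use 5 mM proline and 2 mM ADP, without glutamate and malate, which mask it, or succinate, whose synergy breaks the simple sum.
2. Make f substantial. Titrate tetrahydro-2-furoic acid (THFA), which inhibits in both organs, at 2, 5 and 10 mM. Fix proline, because competition changes f. Retain liver as the positive control for S-5-oxo.
3. Verify inhibition independently, at matched inhibitor doses. Incubate 0.25 mg mitochondria for 30 minutes at 25 °C in 50 mM phosphate, pH 7.4, containing 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline.
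4. Quantify the product. Add 0.5 volume of 10% trichloroacetic acid and 0.1 volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. Read after 30 minutes against a proline-free blank. Product in mM equals A440/(2.58 × path length in cm).
5. Test the electron route. ProDH bypasses complexes I and II but needs III, so proline-driven polarization should withstand rotenone and atpenin A5 and collapse with myxothiazol.

If that signal also responds to THFA, assign it to ProDH regardless of S-5-oxo. The tissue difference is unexplained and rests on limited evidence. Lower proline or longer exposure might raise f, which you can test in your own preparations.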